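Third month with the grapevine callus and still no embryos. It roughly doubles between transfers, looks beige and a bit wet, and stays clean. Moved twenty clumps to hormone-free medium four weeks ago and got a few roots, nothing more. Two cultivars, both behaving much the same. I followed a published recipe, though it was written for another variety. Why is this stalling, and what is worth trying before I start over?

Most likely you have non-embryogenic callus. Fast, wet, beige growth that only makes roots rarely converts, and in grapevine competence depends heavily on the starting tissue and cultivar. Leaves and stems respond much less reliably than young floral tissue.

First, search every plate under a dissecting microscope for small, firm, white or cream granular patches, including on old brown tissue. Squash a little in water. Embryogenic cells are small, dense and clustered, while unproductive ones are large and vacuolated. Subculture promising patches alone so they aren't overgrown.

It may also be too early, since embryos can take three to seven months, or carried-over auxin may be suppressing them. Put some callus on hormone-free medium with 2.5 g/L activated charcoal for eight weeks, and keep the rest on induction medium. Embryos only on charcoal would point to carryover.

I'd start fresh cultures alongside as soon as you have flowers. Take anthers and ovaries about two weeks before bloom, while the anthers are translucent yellow-green. Try Nitsch and Nitsch medium with 1 mg/L 2,4-D and 0.25 mg/L BA, and a second treatment with 1 mg/L BA, in darkness at 25 °C. Plate several hundred per cultivar, because a response of a few percent is normal. Out of season, you can force flowers from dormant cuttings.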